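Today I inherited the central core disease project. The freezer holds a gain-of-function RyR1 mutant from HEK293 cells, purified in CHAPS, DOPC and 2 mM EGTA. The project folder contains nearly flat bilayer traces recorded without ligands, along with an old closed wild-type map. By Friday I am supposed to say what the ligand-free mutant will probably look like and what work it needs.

I am tempted to answer "closed," but CHAPS with lipid may itself open a sensitized channel. Neither flat traces nor closed wild type excludes that. I need recordings of both proteins with 2 mM ATP at 40 nM free calcium. If the mutant responds far more, I will warn that it could be mostly open on grids. Precedent is thin, so I will check with a pilot, remaking wild type with identical detergent, buffer, support and processing. I will read fractions against that control, without calling them open probabilities in muscle.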